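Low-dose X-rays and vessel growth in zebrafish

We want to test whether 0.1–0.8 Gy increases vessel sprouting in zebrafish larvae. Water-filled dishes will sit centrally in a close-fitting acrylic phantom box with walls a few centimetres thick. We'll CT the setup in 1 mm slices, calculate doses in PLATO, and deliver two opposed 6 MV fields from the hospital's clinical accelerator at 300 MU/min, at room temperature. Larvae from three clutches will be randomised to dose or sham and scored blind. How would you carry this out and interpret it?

If this experiment produced a misleading dose response despite randomisation and blind scoring, the unseen step would most plausibly be dose delivery. Clinical software might misjudge an acrylic box containing shallow water and some air. However, acrylic is close to water in its behaviour at 6 MV, its density is represented in the CT, and walls a few centimetres thick exceed the roughly 1.5 cm needed for build-up. Close packing limits air gaps, and opposed fields flatten the depth gradient. The likely error is roughly a few percent, whereas confusing doses spaced twofold apart would take errors of tens of percent.

Short exposures could also escape the biological controls. A dose of 0.1 Gy requires roughly 5 MU per field, or about one second of beam, so start-up behaviour and rounding matter most there. A maintained clinical accelerator should still deliver within several percent, and the dose can be recalculated for the monitor units actually used. This would neither reorder the groups nor create a difference from sham.

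Cooling during transport could slow development and alter vessel counts, but it would bias the comparison only if the groups spent different times at room temperature. Matched sham handling removes that concern.

The plan is sound as it stands. Scan the phantom without experimental larvae, keep water depth and dish position fixed, and cover the dishes with generous field margins. Give stage-matched larvae 0, 0.1, 0.2, 0.4 or 0.8 Gy, with shams making the same trip and spending equal time in the box, then return all groups to 28.5°C. Score a predefined measure, such as subintestinal sprout number, at a fixed age, accounting for dish and clutch. A consistent increase over sham can be attributed to irradiation at the planned doses, while a flat result with narrow confidence limits argues against an appreciable effect at that stage.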